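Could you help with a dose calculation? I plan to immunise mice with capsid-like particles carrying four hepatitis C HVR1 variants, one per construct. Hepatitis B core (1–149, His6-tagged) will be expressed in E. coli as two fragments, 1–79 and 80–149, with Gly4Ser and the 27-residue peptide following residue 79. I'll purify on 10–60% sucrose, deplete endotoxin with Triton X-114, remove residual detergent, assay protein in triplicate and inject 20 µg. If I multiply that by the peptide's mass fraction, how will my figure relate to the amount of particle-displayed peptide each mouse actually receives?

Your figure should be a good estimate of the particle-displayed peptide, at roughly 2.7 µg per 20 µg injection, within the accuracy of your protein assay.

The calculation assumes that the protein you inject is assembled, so it is reasonable to ask whether adding 27 residues could leave you with loose subunits or aggregates. Your design makes that unlikely. Residues 1–149 contain the assembly domain, and the split at 79/80 lies at the tip of the surface spike. The two fragments associate to form the core fold, leaving the peptide tethered at only one end. This avoids the strain that can spoil assembly when an insert is forced into the intact loop, and a short peptide on a flexible linker is a modest load.

You also measure protein after the sucrose gradient. Free fragments and dimers stay near the top, while large aggregates mostly run to the bottom, so collecting the capsid band selects assembled material. A construct that assembled poorly would mainly give you a lower yield, and the 20 µg you took from that band would still be predominantly particles. Losses during endotoxin and detergent removal also drop out, because the assay comes afterwards.

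For the arithmetic, use the combined mass of both fragments, since each complete subunit carries one peptide. The core contributes roughly 16.8 kDa, the linker and His6 tag 1.1 kDa, and the peptide 2.8 kDa, giving about 20.7 kDa. The peptide is therefore about 13–14% of the mass, and your actual sequences will give the exact fraction for each variant.

A 20 µg dose thus contains about 2.7 µg, or roughly 1 nmol, of displayed peptide. If that dose is an equal mixture of the four constructs, each mouse receives about 0.7 µg of each variant.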